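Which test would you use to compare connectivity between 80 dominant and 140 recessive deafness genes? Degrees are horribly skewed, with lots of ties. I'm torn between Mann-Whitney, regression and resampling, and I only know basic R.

I'd use Mann-Whitney. It works on ranks, so the skew is fine, and with 80 and 140 genes the tie-corrected approximation is reliable.

With a data frame d containing one row per gene and columns called degree and mode:

1. Split the groups with `x <- d$degree[d$mode == "dominant"]` and `y <- d$degree[d$mode == "recessive"]`.
2. Run `w <- wilcox.test(x, y, exact = FALSE)`, then type `w` to see the result. R corrects for ties automatically.
3. Get an effect size with `w$statistic / (length(x) * length(y))`. This is the probability that a random dominant gene has more partners than a random recessive one, counting ties as half, so 0.5 means no tendency either way.
4. Plot `boxplot(log1p(degree) ~ mode, data = d)`, and report each group's median and interquartile range alongside the effect size and p-value.

Regression is better if you need to adjust for something, especially how well studied the genes are. Add publication counts as a column called papers and run `summary(lm(log1p(degree) ~ mode + log1p(papers), data = d))`. Resampling mainly helps if you want matched controls or a particular statistic, and I'd avoid permuting medians with so many ties.

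Before running anything, set aside genes with both inheritance modes, such as GJB2 and MYO7A, and treat genes absent from the network as missing rather than degree zero.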